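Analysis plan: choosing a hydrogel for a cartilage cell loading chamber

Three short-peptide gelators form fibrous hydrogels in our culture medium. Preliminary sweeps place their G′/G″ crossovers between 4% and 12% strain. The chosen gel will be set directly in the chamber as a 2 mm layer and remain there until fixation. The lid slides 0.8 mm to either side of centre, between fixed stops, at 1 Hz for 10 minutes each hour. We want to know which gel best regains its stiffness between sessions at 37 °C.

Recovery after moderate yielding can overstate healing when a fibrillar gel will later be spread or otherwise sheared by several hundred percent. Such uses call for testing to about 700%. Our gel forms in place, and its maximum shear strain is 0.8 mm divided by 2 mm, or 40%. An ordinary step-strain test at 40% therefore represents its use, and we will proceed as follows.

1. We will set each gel on the rheometer at 37 °C under a solvent trap, keeping the medium, gap and setting time the same.

2. We will run amplitude sweeps at 1 Hz and select a probe strain within the linear region of all three gels, probably between 0.01% and 0.1%.

3. On a fresh sample, we will record the storage modulus at that strain until it is steady. This value is G′₀.

4. We will apply 40% strain for 10 minutes, confirm that G″ exceeds G′, and return to the probe strain for 50 minutes, matching the chamber's rest period. Each sample will undergo four cycles, and each gel will be prepared in triplicate.

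5. After every rest, we will calculate recovery as 100 × recovered G′ / G′₀. The denominator will always be the initial baseline, so that accumulating damage remains visible.

6. We will inspect the sample edge for fracture or lost material. Any poor recovery will be checked with roughened plates or a second gap, because slip can distort the moduli.

7. We will rank the gels by fourth-cycle recovery and report the variation between preparations, along with the strains and durations. Crossover strain will play no part in the ranking, since it does not predict healing.

The gel that retains the largest share of its stiffness will go forward to the chamber, and our conclusion will be stated for 40% strain.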